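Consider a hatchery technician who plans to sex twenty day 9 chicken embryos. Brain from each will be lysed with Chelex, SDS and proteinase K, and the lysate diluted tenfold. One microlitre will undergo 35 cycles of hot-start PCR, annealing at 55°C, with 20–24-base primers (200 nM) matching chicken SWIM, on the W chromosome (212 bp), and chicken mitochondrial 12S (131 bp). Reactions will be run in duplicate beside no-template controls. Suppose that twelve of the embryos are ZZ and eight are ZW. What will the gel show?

The outcome depends on what happens to the template between brain and gel. As the cells lyse, SDS unfolds their nucleases, proteinase K digests them, and Chelex removes the metal ions they need. The DNA is thus protected during waits and transfers, and modest shearing hardly affects targets of 212 and 131 bp. The usual heating step that ends a Chelex extraction disables the protease.

The template then arrives in the reaction with some SDS, which can inhibit polymerase at roughly 0.01%. A typical lysis concentration of a few tenths of a percent, diluted tenfold and then at least tenfold again in the PCR, falls below that level.

During cycling, a W target is outnumbered by mitochondrial targets, roughly by hundreds to one or more. The 12S product therefore plateaus first and may be brighter. However, SWIM has its own primers, the short 12S product uses only a small share of the nucleotides, and a microlitre of diluted brain lysate should contain hundreds to thousands of genomes. Thirty-five cycles should be enough to show it.

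Foreign DNA would meet much poorer conditions. Human DNA has no W chromosome, and any weak priming on human 12S would at most add to a control band already expected in every embryo. DNA from another female bird could matter, but a trace would be competing with abundant embryo template and is unlikely to give a convincing SWIM band in both duplicates. The no-template controls would reveal contaminated reagents.

The gel should therefore show two bands, at 212 and 131 bp, for each of the eight ZW females, and only the 131 bp band for each of the twelve ZZ males. Duplicates should agree, and the no-template lanes should contain neither product. A lane lacking both bands would be a failed reaction and should be repeated.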